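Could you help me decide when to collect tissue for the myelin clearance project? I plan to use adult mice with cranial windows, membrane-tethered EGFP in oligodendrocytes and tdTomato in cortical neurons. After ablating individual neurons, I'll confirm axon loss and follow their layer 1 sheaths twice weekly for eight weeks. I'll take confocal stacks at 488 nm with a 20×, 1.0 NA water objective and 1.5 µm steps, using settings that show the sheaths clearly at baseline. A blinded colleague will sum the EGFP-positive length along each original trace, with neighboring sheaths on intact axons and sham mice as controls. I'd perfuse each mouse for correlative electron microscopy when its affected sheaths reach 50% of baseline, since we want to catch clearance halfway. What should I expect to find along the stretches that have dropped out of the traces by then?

A stretch drops out of your trace when its EGFP becomes too faint to see, so we need to think about whether that requires the myelin to be gone. Bleaching and a clouding window could both remove signal, but they should also affect neighboring sheaths and shams, so your controls cover them. You are confirming axon loss, and blinding takes care of the tracer's expectations.

The harder issue is where the label sits. A sheath contains tightly compacted wraps along with cytoplasmic tongues and paranodal loops. A bulky tag on the cytoplasmic face of the membrane tends to be excluded from the compact wraps, so much of your signal probably comes from the outer surface and those cytoplasmic spaces. Electron microscopy will show the compact membrane as well, and the two need not disappear together.

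You have also killed the neuron while leaving the oligodendrocyte alive. Its sheath could collapse into the space the axon occupied, lose cytoplasm and persist as a thin, dim structure. With 488 nm light scattering in tissue, 1.5 µm steps and settings chosen for healthy sheaths, that remnant could easily fall below detection while swollen portions stay visible. Your control sheaths keep their axons and their shape, so they would not reveal this. Engulfment could mislead you too, because EGFP is quenched in acidic compartments before the myelin is digested.

So I would expect at least some of the missing stretches, and possibly many, to still contain collapsed or disordered myelin without an axon. Others may hold fragments inside microglia or be truly cleared. I am fairly confident that fluorescence loss risks overstating clearance, but I can't tell you the proportions, and 50% of baseline could come well before half the myelin has gone.

I wouldn't commit the cohort to that trigger yet. Take two or three pilot mice to 50% and do correlative electron microscopy on the vanished stretches, with still-visible stretches and intact neighbors for comparison. If the vanished stretches are mostly clear, keep your rule. If myelin remains, collect the main cohort at fixed times across the eight weeks and let the electron microscopy locate the halfway point.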